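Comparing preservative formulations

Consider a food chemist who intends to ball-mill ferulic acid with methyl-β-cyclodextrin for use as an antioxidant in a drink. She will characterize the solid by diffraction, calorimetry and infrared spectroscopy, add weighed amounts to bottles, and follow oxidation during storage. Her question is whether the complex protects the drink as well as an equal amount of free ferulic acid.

Evidence of complexation is not a measurement of content. Lipoic acid milled with hydroxypropyl-β-cyclodextrin can appear well complexed while falling roughly a third short, for reasons still unresolved. Whether other pairs behave similarly is uncertain, so the chemist should check hers. Shortly before dosing, she should assay several completely dissolved portions by HPLC, with an unmilled mixture to verify full recovery. If the powder falls short, she can try spray-drying, which preserves lipoic acid, and assay again. If it is consistently near 100%, she should keep milling and weigh by nominal loading.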